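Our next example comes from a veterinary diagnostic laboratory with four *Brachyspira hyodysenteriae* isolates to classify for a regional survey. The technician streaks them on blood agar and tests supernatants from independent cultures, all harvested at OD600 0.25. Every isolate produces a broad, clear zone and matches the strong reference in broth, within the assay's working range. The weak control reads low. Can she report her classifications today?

She can. Remember when one early harvest misleads us: an isolate looks weak in a thin culture, yet would have reached the reference by about OD600 0.55. That is why a weak call needs a denser retest. Now look at her readings. All four isolates already match the strong reference, so there is no shortfall for further growth to make up. They have shown the capacity she is asking about. She records all four as strongly haemolytic, notes the assay conditions and sends the report without growing any more cultures.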